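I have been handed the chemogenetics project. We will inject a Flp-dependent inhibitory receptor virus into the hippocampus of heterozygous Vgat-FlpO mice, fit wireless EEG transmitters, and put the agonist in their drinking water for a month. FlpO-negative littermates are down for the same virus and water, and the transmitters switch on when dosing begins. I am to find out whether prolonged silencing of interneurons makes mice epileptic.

What would these carriers do without silencing? Injected, implanted Vgat-FlpO heterozygotes can seize anyway, perhaps half or more, so negative littermates would confound silencing with genotype. That evidence is thin, so I must measure our own background. I will randomize identically operated carriers to receptor or reporter virus, all receiving agonist. After two weeks of recovery, I need at least a week of continuous video-EEG before dosing. My estimate is the silenced carriers' mean change in seizure frequency minus the control carriers' change. If they seize beforehand, I can claim only worsening.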